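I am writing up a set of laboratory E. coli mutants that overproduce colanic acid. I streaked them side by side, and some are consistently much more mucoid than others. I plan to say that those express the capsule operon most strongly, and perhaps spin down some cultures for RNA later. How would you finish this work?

First, describe the colonies and state that their expression order is undetermined. Mucoidy can say more about shedding than transcription, so a modest-looking mutant with surface-bound capsule could be your strongest expresser, although that is not a rule.

Next, grow cultures under the plate conditions and try a spin. Bound capsule can leave cells suspended, so do not throw away a turbid supernatant.

Finally, measure *wza* by RT-qPCR during both exponential and stationary phases. Normalize to 16S rRNA, then to the parent, and write your ranking from those values.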